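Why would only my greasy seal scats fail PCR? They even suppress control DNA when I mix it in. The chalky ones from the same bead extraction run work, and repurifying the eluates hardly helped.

The greasy scats are most likely carrying fat and associated inhibitors, such as bile salts, into the eluate. Suppression of your control DNA shows inhibition, and the chalky samples working argues against a reagent fault. Oily prey or blubber leaves fatty scat, while chalky scat is mostly bone mineral. Grease can coat beads and survive the washes, so a similar second cleanup often carries it along again.

I'd re-extract and remove the fat before binding:

1. Lyse about 100 mg of scat, or half your usual input if that is less. For ethanol-stored samples, drain off the ethanol first.
2. Spin the lysate at about 13,000 g for 5 to 10 minutes, at 4 °C if your buffer stays dissolved. Transfer the liquid from beneath the fat layer with a fresh tip.
3. In a fume hood, mix with an equal volume of 24:1 chloroform:isoamyl alcohol, spin for 5 minutes, and keep the upper aqueous phase. Repeat if it's cloudy.
4. Bind to beads as usual, add an extra wash, and let the ethanol evaporate before eluting.
5. Amplify with BSA at about 0.4 µg/µL, ideally in an inhibitor-tolerant mix.

You can also defat before lysis, since chloroform:methanol dissolves fat while DNA mostly stays with the solids. In the hood, vortex 100 mg with 1 mL of 2:1 chloroform:methanol in a resistant tube, spin for 5 minutes, and discard both liquid phases. Dry all solids, including any at the interface, at 40 °C until solvent-free, then extract normally. Recovery from seal or frozen scat is uncertain, so check that a known positive amplifies as well after washing.

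Try two or three greasy scats first, alongside a chalky one and a blank. Test old and new eluates neat, at 1:5 and at 1:25, with and without control DNA. If the new neat extract works, you've fixed it. If diluted old extracts work, that may be enough for species identification, although you risk losing rare prey or alleles.

Should defatted extracts still suppress the control, suspect a water-soluble inhibitor, such as heme breakdown products or polysaccharides. Use an inhibitor removal column or switch to PowerFecal Pro, which is also a good option if you can't use chloroform. If the control recovers but your target doesn't, the DNA is scarce or degraded, so try a shorter amplicon.

If you're after the seal's own DNA, swabbing the scat surface collects gut cells with much less grease.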